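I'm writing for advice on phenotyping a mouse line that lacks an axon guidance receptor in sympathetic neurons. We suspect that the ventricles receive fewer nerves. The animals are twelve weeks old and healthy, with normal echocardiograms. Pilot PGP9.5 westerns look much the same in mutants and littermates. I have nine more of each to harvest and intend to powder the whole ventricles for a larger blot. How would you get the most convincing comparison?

Please keep those ventricles intact for microscopy. Similar bands are what you could expect even with a substantial nerve deficit, because most PGP9.5 (UCHL1) in a healthy mouse ventricle appears to come from cardiomyocytes. Nerves account for perhaps a quarter, possibly less. At that share, mutants with half the normal supply would retain nearly 90% of the band, and a modest shift in muscle expression could mimic or hide the difference. More animals will not resolve that ambiguity.

I would proceed in this order.

1. Fix a transverse slice from the same level of each heart before lysing anything. Frozen pilot leftovers may also serve, provided a post-fixed trial cryosection shows intact fibers.
2. Combine antibodies against PGP9.5, cardiac troponin T and tyrosine hydroxylase. The last independently marks the sympathetic axons your mutation should affect. Vesicular acetylcholine transporter on adjacent sections will cover cholinergic axons.
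3. Photograph corresponding regions at equal depths and in the same orientation, so that anatomy is not mistaken for genotype.
4. Build masks containing only fiber-shaped signal outside troponin-positive cells, with thresholds set against muscle staining in both genotypes. Review them by eye. This exclusion is the essential step, as whole-field fluorescence has the same weakness as your western.
5. Calculate fiber area per myocardial area, average the fields for each animal, and divide by the littermate mean.
6. Check for agreement with the tyrosine hydroxylase fibers, and record myocyte size in case larger cells explain a lower density.

The pilot lysates can be rerun for tyrosine hydroxylase with total protein normalization. Present that as sympathetic marker abundance, since each axon's content may change, and present the original westerns as total myocardial UCHL1.

Support for the one-quarter figure is limited to young adult C57BL/6J mice and is slight even there. If you later want a bulk screening assay, first use denervated or cell-specific knockout hearts to learn how much of its signal is neuronal.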